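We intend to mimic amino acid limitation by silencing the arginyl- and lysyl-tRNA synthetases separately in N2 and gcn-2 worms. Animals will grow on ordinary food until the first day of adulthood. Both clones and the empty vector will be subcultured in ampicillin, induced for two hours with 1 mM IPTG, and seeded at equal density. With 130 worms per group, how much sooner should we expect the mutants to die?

Larval arrest is what most people would fear with these targets, but starting in adults avoids it. What matters more is that you are measuring tolerance of an essential function's loss with a procedure built to make that loss as complete as possible. An organism can probably adjust to running short of such a function, but not to running out. In the second case, those able to adjust last no longer than the rest.

GCN-2 provides the adjustment here, and IPTG sets the shortage. At 1 mM, expect the arginyl clone to kill both strains early and at about the same rate. I would expect little separation with the lysyl clone either, since it is harsh even at lower induction. You might then take two negative results as good evidence that GCN-2 is unimportant.

Full induction can hide this mutant's sensitivity, so calibrate a partial knockdown for each clone separately. Pilot 0.1, 0.25 and 1 mM on N2, beginning with the same concentration in plates and cultures, and aim for a lifespan reduction of around 15–20%. For the arginyl clone, 0.25 mM is a good starting point, and mutants should then die about a tenth sooner than N2. The lysyl clone can still take over 40% off lifespan at that concentration, so be ready to try 0.1 mM or below. Then compare the genotypes at each clone's chosen dose, with an empty-vector control induced to match.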